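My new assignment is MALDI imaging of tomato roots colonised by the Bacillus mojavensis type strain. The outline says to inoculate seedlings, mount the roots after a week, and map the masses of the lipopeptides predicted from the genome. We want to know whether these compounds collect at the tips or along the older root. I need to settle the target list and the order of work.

A type strain can carry a lipopeptide cluster and show none of the product. B. licheniformis DSM 13 does this with lichenysin, as does B. pumilus DSM 27 with pumilacidin. My own hunch is that those two leave the genes switched off. Other reference strains produce well, so my predicted masses are candidates, and mapping them unchecked could put a lipopeptide's name on a root ion.

I will first grow our actual stock in Landy medium at 30°C beside a confirmed producer of each candidate. B. velezensis FZB42 covers surfactin and fengycin. At 24 and 72 hours I will measure surface extracts and supernatants from the same flasks and fragment the relevant peaks. I want both because location depends on the compound: pumilacidins, for instance, are mostly found on cells, while supernatants commonly show bacillibactin regardless.

Anything seen only in the producer goes down as undetected in our strain under those culture conditions. I will start imaging with the verified products, include FZB42-colonised roots, and require fragmentation before naming any additional root signal.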